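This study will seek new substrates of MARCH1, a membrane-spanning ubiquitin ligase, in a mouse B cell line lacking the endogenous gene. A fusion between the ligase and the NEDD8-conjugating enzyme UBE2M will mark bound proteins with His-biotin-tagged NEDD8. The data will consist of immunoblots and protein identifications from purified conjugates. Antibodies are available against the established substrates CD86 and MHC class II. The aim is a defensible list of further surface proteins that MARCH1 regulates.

**Constructs.** Short, RING-free cytosolic fragments of MARCH1 will be fused to UBE2M in parallel with the full RING deletion. Relying on the deletion alone could leave little to analyze. For the ER ligase AMFR, that design is expressed but labels poorly, whereas short fusions containing its cytosolic CUE domain modify even a membrane-anchored substrate. The cause is unknown. The ranking is not established for ligases without CUE, such as MARCH1, or for substrates recognized within the bilayer, so neither length will be presumed better.

**Comparison.** All constructs will be expressed side by side with tagged NEDD8 in the knockout line. Unfused MARCH1 will define the baseline. Unfused UBE2M and a binding-defective fusion will measure binding-independent labeling.

**Eligibility for proteomics.** Blots will assess fusion expression, total NEDD8 conjugates and NEDD8 modification of the established substrates. A construct will be eligible only if it both raises total conjugates and modifies an established substrate. A rise in total conjugates alone will be recorded as ambiguous, since it may reflect background or a fragment missing the relevant binding site.

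**Acquisition and interpretation.** Two eligible constructs will be screened where available. Conjugates will be purified on nickel, followed by streptavidin, and identified by mass spectrometry. Each list will be examined for known partners. MARCH1 peptides will be excluded as evidence of success because their probable source is the fusion. The number of identifications will not be used to rank specificity.

**Validation.** New candidates will be tested by co-immunoprecipitation of endogenous proteins from parental cells, by binding between purified proteins, and by denaturing ubiquitination assays with and without MARCH1 overexpression.

**Decision.** Instrument time will be committed to constructs meeting both labeling criteria, whatever their length. If none meets them, the fusions will be redesigned before any screen is run.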